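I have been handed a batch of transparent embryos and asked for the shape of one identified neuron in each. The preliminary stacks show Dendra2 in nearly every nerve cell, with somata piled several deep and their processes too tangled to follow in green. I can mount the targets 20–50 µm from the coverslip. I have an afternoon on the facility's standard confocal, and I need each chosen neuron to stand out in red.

My red image will record every place where light converted the protein, whether or not I was focused there. With 405 nm, that includes the somata stacked along the beam, and their branches would contaminate my tracing.

So I need primed conversion, where red light finishes what blue light starts. I had assumed this required optics to separate the beams, but visible red and a high aperture are enough. I will book the NA 1.30 lens and mount as shallowly as possible, aiming for 4–8 µm of axial spread.

I must meter the light at the sample: 2–4 µW for 473 nm, and 1–2 mW for 635 nm. Both go on together, at 2 µs per pixel, over a 4–5 µm circle inside the soma. I will give it up to a minute, checking at 559 nm, and add time rather than blue if it is dim.

Those widths are gel estimates, so I will look for stray red cells from the side. Then I will leave 2–4 hours for the neurites to fill.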